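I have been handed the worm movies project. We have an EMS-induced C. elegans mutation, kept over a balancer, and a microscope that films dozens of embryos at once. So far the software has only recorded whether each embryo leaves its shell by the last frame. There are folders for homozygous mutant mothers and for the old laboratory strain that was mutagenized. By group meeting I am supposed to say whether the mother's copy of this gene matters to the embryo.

Above all, I need to see when embryos stop, with balancer sisters filmed beside the two existing groups. Our old strain could carry its own fertility defect. If its embryos die before dividing and the mutant's die later, the last frame could make them look equivalent. Sisters alone will not do either, since the balancer may cover recessive background defects and inflate the apparent effect.

I will cross all three kinds of mother to the same wild-type male stock and make sure I score cross progeny. If there is an independent second allele, I will use mothers carrying both to complement stray EMS mutations.

Next I will score hatching in 300 to 400 eggs per genotype, looking first at the two controls. A large gap between them means that hatching cannot settle a partial effect.

Then I will stage at least 150 embryos per cross at two fixed early times, measured from the same landmark. Ordered categories of one cell, two cells, three to four cells and so on should serve. Embryos that never divide must stay in the table.

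My model will be an ordinal logistic regression of stage on maternal genotype and time, with each embryo contributing at only one time so that I do not count it twice. I will check the three pairwise P values in ascending order against 0.0167, 0.025 and 0.05, and stop when one fails.

The controls will show where any background arrest occurs. I will drop that class from all three groups, rerun the model, and present both versions with the proportions dropped. Subtracting the old strain's losses would wrongly assume identical backgrounds.

I will be convinced if the controls converge while the mutant stays apart from both. If it tracks the old strain, background could explain everything. Arrest at a shared stage would call for outcrossing or transgenic rescue. Support for this approach is thin and comes from flies, so my own controls must show whether it applies.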